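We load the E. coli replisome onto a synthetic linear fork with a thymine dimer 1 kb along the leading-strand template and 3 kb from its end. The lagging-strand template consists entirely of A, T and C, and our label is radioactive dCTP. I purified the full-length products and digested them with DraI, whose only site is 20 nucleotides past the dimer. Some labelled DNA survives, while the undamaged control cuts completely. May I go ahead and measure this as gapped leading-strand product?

A hasty result would call this the total amount of restart, when molecules whose gaps end before the DraI site have been cut and missed. As a lower bound, your measurement is reasonable.

Resistance so near a lesion misleads when labelled lagging-strand daughters survive too. In that case you need sites staggered out to about 85 nucleotides and a check for Okazaki fragments. Your lagging-strand template contains no G, however, so its copy incorporates essentially no dCTP. Any such survivors are invisible, and extra cuts would only discard real products with shorter gaps.

Proceed with DraI alone. Run equal amounts of digested and mock-digested material on a native gel, subtract background, and divide the resistant full-length signal by the mock-digested full-length signal. This gives the share of full-length label in molecules protected at that site.

As routine confirmation, denature the resistant band and look for the roughly 1 kb stalled strand and a restart strand of 3 kb minus the gap. Include a reaction without helicase to measure replication-independent labelling.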